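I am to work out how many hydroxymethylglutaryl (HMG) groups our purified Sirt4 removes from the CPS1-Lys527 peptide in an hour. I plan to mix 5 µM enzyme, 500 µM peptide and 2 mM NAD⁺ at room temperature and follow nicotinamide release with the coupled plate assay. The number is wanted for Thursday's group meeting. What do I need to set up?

The HMG group is what matters here. Although this peptide is a good substrate, Sirt4 releases two to three times more nicotinamide than the deacylation seen by mass spectrometry. With the acetyl version the readouts agree, so subtracting a no-peptide blank won't rescue my number.

I'll quench parallel aliquots at 0 and 60 minutes with an equal volume of 0.5% trifluoroacetic acid, quantify substrate and product by LC-MS against standards, and confirm that loss matches gain. Acetyl peptide goes through both assays as my control. Thursday's number will come from the deacylated product.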